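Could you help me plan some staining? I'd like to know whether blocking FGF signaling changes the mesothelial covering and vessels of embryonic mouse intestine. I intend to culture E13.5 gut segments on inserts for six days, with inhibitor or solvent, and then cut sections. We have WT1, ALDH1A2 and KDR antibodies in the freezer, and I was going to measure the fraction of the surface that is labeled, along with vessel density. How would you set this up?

Begin by finding out whether those antibodies identify the right cells in your solvent controls. In E12.5 mouse lungs cultured for about a week, all three fail to match their in vivo patterns without any treatment. That is a qualitative observation, and gut may or may not share the problem. If it does, your labeled fraction could misrepresent the covering in both groups.

1. Grow several independent control segments for six days.
2. Process them exactly like uncultured E14.5 gut and gut from near birth, which approximates their total age. Add E14.5 lung as a known positive.
3. Stain them together and score blind. Include EMCN, an endothelial marker that holds up in lung explants.
4. If the E14.5 lung fails, troubleshoot the stain. If older gut shares the explants' oddities, suspect age.
5. Keep only markers that label the expected structures in both cultured and uncultured gut.

Measure inhibitor effects with those markers alone. If none reliably identifies mesothelium in control cultures, take that question to uncultured tissue or leave it out.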